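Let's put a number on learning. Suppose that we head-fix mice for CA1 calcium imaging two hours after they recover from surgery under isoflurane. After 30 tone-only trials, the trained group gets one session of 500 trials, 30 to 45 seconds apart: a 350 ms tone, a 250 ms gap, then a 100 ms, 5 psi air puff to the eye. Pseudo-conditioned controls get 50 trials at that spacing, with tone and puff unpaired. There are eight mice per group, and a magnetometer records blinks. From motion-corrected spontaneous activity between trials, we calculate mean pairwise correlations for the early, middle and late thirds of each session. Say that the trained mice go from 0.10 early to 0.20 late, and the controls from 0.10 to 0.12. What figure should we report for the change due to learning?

The tempting subtraction is 0.10 minus 0.02, giving 0.08, but first we should put both groups on a clock. At about 37.5 seconds per trial, 500 trials take a little over five hours, while 50 take about half an hour. Our early and late thirds are centred roughly three and a half hours apart in trained mice and 20 minutes apart in controls. The entire control session fits inside the trained group's early third.

Now we can ask what else each step does over that time. The head clamp steadies the image, but it also imposes hours of restraint. The tone and puff teach, but 500 repetitions also invite habituation, eye irritation and disengagement. A quiet or drowsy mouse has more synchronous CA1 bursts, including those accompanying sharp-wave ripples, and these raise pairwise correlations in precisely the intervals we analyse. Motion correction won't remove them, and blinks tell us little about arousal between trials.

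Isoflurane and surgery add another drift, since our trained mice finish more than seven hours into recovery and the controls less than three. The laser also has ten times as long to bleach the indicator, which could shift correlations either way.

Could these effects reach 0.10? Changes in behavioural state can plausibly do that alone. Our controls already gain 0.02 in about 20 minutes, and continuing at that pace would give roughly 0.2 over the trained interval. We can't assume linear drift, but half that pace would explain everything.

We therefore have no defensible figure for learning. We can report the observed rises of 0.10 and 0.02 with their session lengths, but not 0.08 as a learning effect. We need controls given 500 unpaired trials with matched duration, recovery time and illumination, ideally comparing periods of similar movement and pupil size. Meanwhile, comparing the first 50 trials in both groups is fair, although it tests only early training.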